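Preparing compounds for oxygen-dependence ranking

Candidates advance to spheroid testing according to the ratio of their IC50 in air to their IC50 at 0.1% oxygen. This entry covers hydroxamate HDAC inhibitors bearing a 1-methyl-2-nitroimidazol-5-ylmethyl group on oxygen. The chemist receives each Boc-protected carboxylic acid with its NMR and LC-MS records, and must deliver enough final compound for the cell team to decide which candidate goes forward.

1. Make the protected hydroxamic acid first, using carbonyldiimidazole and hydroxylamine hydrochloride. The nitroimidazolylmethyl hydroxylamine needed for direct coupling is too unstable to supply material reliably.
2. Deprotonate with NaH (dry DMF, −5 °C, 20 minutes), add the chloromethyl nitroimidazole, a potent alkylator, and stir for 18 hours at room temperature. Expect about 70–85% O-alkyl product, but pilot each scaffold. Keep batches small and unheated, because runaway is possible.
3. Deprotect, purify, confirm O-attachment by carbon NMR and exclude free drug by HPLC, because traces shrink the ratio used for ranking.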